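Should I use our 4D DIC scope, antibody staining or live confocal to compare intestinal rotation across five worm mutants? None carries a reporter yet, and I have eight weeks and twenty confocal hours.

Use live confocal, with a gut membrane marker crossed into all five mutants, and take single endpoint stacks. Nuclei can sit dorsal and ventral in rings that never rotated, so DIC can make a severe defect look mild. Twenty hours is enough if you avoid routine movies.

Spend the first three to four weeks getting markers, crossing and confirming homozygotes. Include a general membrane marker in another colour to locate the midlines. Use the same insertions throughout, checking that they aren't closely linked to any of your genes. Meanwhile, use two confocal hours on the marker strain to establish when rotation is reliably complete, around 395 to 440 minutes of development, before movement gets troublesome.

Then allow two hours for each mutant and the control, aiming for about 30 embryos each across separate days. Take stacks at 60x with 0.5 to 1 µm steps, reslice into cross sections and score rings II to IV blind. Count rotation only when both borders have moved the same way off the midlines, leaving one cell dorsal and one ventral. That will reveal large differences and leaves six hours for repeats or movies to separate delay from failure. Start movies before rotation to track left and right cells, since reversed rings can look normal at the endpoint. Stage and group embryos on the pad before your booking starts.

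The 4D DIC is useful for lineage questions while the crosses run, but it is slow to analyse and can't rule out a rotation defect. Staining with MH27 against AJM-1, plus DAPI, is a limited fallback if a cross stalls: it shows only apical junctions, and unrotated rings can have normal cell counts. If you switch, stain controls alongside.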